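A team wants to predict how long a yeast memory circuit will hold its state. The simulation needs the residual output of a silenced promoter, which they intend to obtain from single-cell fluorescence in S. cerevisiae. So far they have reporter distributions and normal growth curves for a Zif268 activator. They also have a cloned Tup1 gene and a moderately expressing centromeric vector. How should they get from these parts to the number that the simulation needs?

The decisive step is to put Tup1 on TetR rather than Zif268, because fluorescence data exist only for strains that grow.

To see why, treat the genome as random. A site of L bases matches one position with probability 1/4^L. Two strands of G bases offer 2G positions, giving 2G/4^L expected matches. With G at 12 million, Zif268's nine bases give about 90, whereas TetR's 19 give far below one. GC content and tolerated mismatches shift these estimates.

Stray activation may be harmless, but stray silencing of one essential gene could stop division. This probably explains why Zif268 fused to Tup1 or the Sin3 C-terminus can yield no pickable colonies at moderate expression, while TetR fusions grow normally. The binding has not been mapped, so confirm growth against empty vector.

Accordingly, express TetR–SV40 nuclear localisation linker–Tup1 from the HAC1 promoter and insert four tet operators into the target. After subtracting autofluorescence, divide the repressed signal by that of the modified promoter alone. Give the simulation this residual fraction, treating any bright minority separately.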